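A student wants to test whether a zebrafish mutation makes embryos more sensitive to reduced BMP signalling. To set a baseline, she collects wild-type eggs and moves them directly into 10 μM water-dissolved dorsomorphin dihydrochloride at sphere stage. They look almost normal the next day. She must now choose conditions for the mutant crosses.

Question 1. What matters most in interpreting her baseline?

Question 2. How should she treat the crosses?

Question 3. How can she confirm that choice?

Answer 1. Her embryos were still inside their chorions when dosed. That reportedly suppresses much of this treatment's effect, so she cannot conclude that wild types tolerate BMP inhibition.

Answer 2. She should dechorionate every genotype, including vehicle controls, at three hours with 0.5 mg/mL pronase, washing three times once chorions start collapsing. On agarose, the same dose from sphere should moderately dorsalize wild types.

Answer 3. Because the evidence is anecdotal, she should first compare intact and dechorionated wild-type siblings, giving each drug or water.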